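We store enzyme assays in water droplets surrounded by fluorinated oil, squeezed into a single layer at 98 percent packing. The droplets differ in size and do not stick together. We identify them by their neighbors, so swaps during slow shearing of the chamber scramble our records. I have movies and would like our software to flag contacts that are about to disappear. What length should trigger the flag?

Most people would wait until the oil pockets at a contact's ends nearly touch, but that could flag swaps too late. Even slowly driven, non-sticky droplets can lose a contact abruptly while its flat part is about one pocket width long. Begin with that estimate, then plot flat length against time for many swaps and set your trigger just above where the rapid drop starts. This behavior is documented in only one emulsion system, so confirm your threshold at a higher frame rate and a second shear rate.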